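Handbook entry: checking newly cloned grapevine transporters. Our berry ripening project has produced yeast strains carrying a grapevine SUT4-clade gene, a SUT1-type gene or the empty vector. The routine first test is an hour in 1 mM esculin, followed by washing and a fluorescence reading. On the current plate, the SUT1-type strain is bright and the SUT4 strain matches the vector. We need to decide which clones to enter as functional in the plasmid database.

The dark clone belongs to the SUT4 clade, known for low affinity, and it has only been offered 1 mM substrate. That can leave a functional transporter entirely at background. By v/Vmax = S/(Km + S), an illustrative Km of 8 mM gives 11% of maximum at a substrate concentration S of 1 mM, and 50% at 8 mM. The bright high-affinity strain cannot validate this negative, so retest before recording it.

1. Raise esculin to 8 mM, with 1, 2 and 4 mM alongside, because sucrose affinity only roughly predicts esculin affinity. Check that everything stays dissolved.
2. Include empty vector at each concentration, because background can also climb.
3. Use 25 mM phosphate or citrate at pH 5, since the stronger acidity that suits potato SUT1 may weaken a SUT4 signal. Avoid high calcium, which inhibits uptake.
4. Resuspend each pellet in 200 µL of esculin solution and shake for 60 minutes at 30 °C to load the cells.
5. Spin at 1,300 × g for five minutes and wash twice with 200 µL of buffer to remove outside dye.
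6. Read at 367 nm excitation and 454 nm emission, dividing by OD600 to correct for cell density. Adopt a concentration that reproducibly beats its matched vector, then optimize pH.
7. Repeat with 20 mM sucrose during uptake to establish specificity, using glucose and sorbitol as separate controls. Sucrose should inhibit clearly more than either, though only partly at this modest excess.

These settings rest on limited work with potato SUT4, and other labs report mixed results, so verify them with independent grapevine transformants. Extra dye is unlikely to help a protein that rejects esculin or never reaches the plasma membrane. If the clone stays dark, test radiolabelled sucrose before entering it as inactive.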